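Hippuric acid, a blood compound linked to gut bacteria, falls in rats given vancomycin by mouth. It also falls after repeated abdominal injections intended to spare the gut, possibly because bile delivers drug there. Subtracting the injected group can understate microbial effects.

Fly larvae expressing inactive tetanus toxin, the control for silencing neurons, can likewise lose some attraction to pheromones, perhaps through indirect toxicity. Each control shares part of the change that it was meant to expose.

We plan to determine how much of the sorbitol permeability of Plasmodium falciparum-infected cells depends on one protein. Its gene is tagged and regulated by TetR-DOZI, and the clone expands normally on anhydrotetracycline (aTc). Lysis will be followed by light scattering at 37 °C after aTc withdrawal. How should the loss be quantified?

A loss must be measured from something, and a manipulated reference that has already declined makes it look small. Like the injected rats and control larvae, the clone on aTc may be partly affected, probably through incomplete rescue. The protein's contribution would then be underestimated.

Normal growth does not exclude this, and equal arms may both be defective. Use stage-matched, unmodified parent cultures, with and without aTc, and calculate permeability as the reciprocal of lysis half-time. If the parent's half-time were 6 minutes and both engineered arms took 12, each would retain only half of normal activity. Their ratio of one would say nothing about whether normal protein levels are needed. Report each arm against the parent.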